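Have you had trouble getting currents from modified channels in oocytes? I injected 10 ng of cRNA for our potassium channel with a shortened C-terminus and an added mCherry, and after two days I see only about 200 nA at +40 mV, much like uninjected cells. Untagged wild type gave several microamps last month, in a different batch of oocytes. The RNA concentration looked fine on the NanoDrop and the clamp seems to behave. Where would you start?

I would start by injecting wild type and your construct side by side in one batch of oocytes, after checking both RNAs on a gel. My best bet is that the truncation or tag prevents surface expression, but last month's control cannot exclude bad RNA or poor oocytes.

1. The modification may disrupt assembly or trafficking. Many potassium channels need their C-terminus for export or tetramerization, notably Kv7 and Kir channels. Make truncation-only and tag-only versions, then restore some tail, add a flexible linker of 10 to 15 residues, or move the tag. Bear in mind that an N-terminal tag can disturb N-type inactivation.

2. The RNA may be poor, since a NanoDrop also counts fragments and free nucleotides. Look for one band of the expected size on a denaturing gel. Sequence the whole plasmid, and confirm that the transcript is capped and that your linearization enzyme does not cut within the new insert.

3. Expression may simply be slow or the batch weak. Try 10 ng and 30 to 50 ng, keep the oocytes at 16 to 18 °C, and record on days three to five.

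4. The channel may reach the surface but open poorly. Step to +80 or +100 mV from a holding potential of -100 mV, and look for tails in high external potassium. Use a known blocker and uninjected controls, because endogenous currents grow at those voltages.

You can check today's oocytes for mCherry by confocal, using the vegetal pole, where pigment interferes less, and an uninjected cell for background. A bright rim suggests a gating problem, though it does not prove surface insertion. Deep signal is hard to see, so blot a dark oocyte for mCherry. Full-length protein without a rim points to trafficking, while no protein points to the RNA, construct or degradation.

If you need currents soon, coinjecting wild type may rescue surface expression, provided mixed tetramers suit your experiment.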